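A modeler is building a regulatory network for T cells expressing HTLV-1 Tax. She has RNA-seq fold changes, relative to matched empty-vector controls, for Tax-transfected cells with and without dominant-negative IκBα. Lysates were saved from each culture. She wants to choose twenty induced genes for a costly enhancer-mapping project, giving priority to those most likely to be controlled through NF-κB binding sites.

The shortlist depends on what generates each fold change. Write it as F = 1 + g(T), where T is Tax protein and g is that gene's response. Under blockade,

F′ = 1 + r × g(T′),

where r is the fraction of induction surviving at equal Tax. The straightforward comparison therefore yields

(F′ − 1)/(F − 1) = r × g(T′)/g(T).

Because NF-κB stabilizes Tax in T cells, T′ can be far below T, even with an NF-κB-independent promoter and similar Tax read counts. The ratio then shrinks although r equals one. Inhibitors and NF-κB-defective mutants carry the same extra factor, so agreement cannot cancel it. Dividing by Tax abundance works only if g is proportional to T.

Instead, measure g. Titrate wild-type plasmid in unblocked cells at constant total DNA, collecting RNA and linear-range Tax blots together. Measure T′ in the saved lysates, interpolate each gene's expected fold change E, and obtain

r = (F′ − 1)/(E − 1).

Prioritize genes with r well below one, leaving those with E near one unclassified. Reports of Tax depletion are inconsistent, so check the lysates first. If T′ equals T, the simple ratio suffices.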